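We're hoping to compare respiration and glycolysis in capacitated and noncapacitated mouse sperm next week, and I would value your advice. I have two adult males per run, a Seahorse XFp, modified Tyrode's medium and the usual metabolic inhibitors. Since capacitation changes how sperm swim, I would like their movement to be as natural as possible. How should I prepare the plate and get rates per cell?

Use uncoated wells with about 8 × 10⁶ sperm in 200 µl. The XFp reads a temporary 2 µl chamber, so the million cells typical of an attached assay would leave only 10,000 contributing, whereas this load supplies 80,000. Oxygen drops during each reading but returns with mixing and waiting, giving roughly 50 minutes of stable basal rates.

1. Collect cauda sperm with wide-bore tips. Finish bicarbonate-dependent capacitation in one portion, and bring both to 100 × 10⁶/ml. Two males should cover six wells.
2. Dispense 80 µl into three wells per condition, reserving two blanks.
3. Spin at 1,300 × g for one minute, reverse the plate's orientation and repeat.
4. Remove the supernatant and resuspend in 200 µl of modified Tyrode's at pH 7.4 and 37°C, with NaCl substituted for HEPES and bicarbonate. Fill the blanks with medium.
5. Allow 12 minutes for equilibration, then run cycles of two minutes mixing, one waiting and three measuring.
6. Ignore the first two cycles and average the third through sixth. Check that raw oxygen always rebounds and untreated rates stay flat. If recovery is incomplete, lengthen mixing or reduce the load.
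7. For basal respiration, subtract the oxygen consumption left after rotenone and antimycin A at 1 µM each. For glycolysis, subtract the acidification left after 50 mM 2-deoxyglucose, bearing in mind that respiratory CO₂ also acidifies. If you test responsiveness first, 5 µM oligomycin should cut mitochondrial consumption by around 70%, and 1 µM FCCP should increase it.
8. Mix each well afterward and count 10 µl. **Divide its rate by (sperm per µl × 2 µl).** Using the entire well's count makes the answer about 100-fold too low.

The calculation assumes even dispersion, and settling will inflate it. This load comes from one strain and is not a proven optimum, so check it in yours. Post-run motility is also unconfirmed. To assess it, compare sperm from drug-free wells with a time-matched aliquot.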